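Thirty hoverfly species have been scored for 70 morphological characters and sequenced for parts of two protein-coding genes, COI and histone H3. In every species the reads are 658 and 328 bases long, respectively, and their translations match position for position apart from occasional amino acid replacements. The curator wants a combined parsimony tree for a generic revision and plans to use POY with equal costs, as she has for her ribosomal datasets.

The right analysis follows from how sequences diverge. Substitutions change bases while leaving their positions intact. Insertions and deletions change lengths and can obscure which positions correspond.

For a tree T and an alignment A, let S(T, A) be the sequence cost and M(T) the morphological cost. With unaligned input, POY seeks the tree minimizing

L(T) = M(T) + the minimum over A of S(T, A).

In length-variable ribosomal RNA, many alignments are nearly tied, and each tree can take whichever suits it. A tree favored by morphology can thereby escape part of its molecular penalty. That is the reason to fix structurally established positions in such genes, optimize only ambiguous regions, and keep unrelated helices apart.

These hoverfly genes, however, have constant lengths and translations that correspond throughout. They supply one credible alignment, A₀, whatever the tree. The expression therefore reduces to

L(T) = M(T) + S(T, A₀).

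This is ordinary combined parsimony. Morphology has no alignments to choose among, and there are no ribosomal helices to model, so the curator can proceed as planned.

1. Stack the reads for each gene in their shared reading frame, and load these gap-free matrices as prealigned, as is usual for such genes.
2. Add the morphological matrix at weight one, and give all substitutions a cost of one.
3. Search from repeated random starting trees with branch swapping until the best length recurs consistently.
4. Summarize the equally short trees with a strict consensus.
5. Obtain each clade's Bremer support by subtracting the best length from that of the shortest tree without the clade.
6. Search each gene and the morphology separately to identify disagreements relevant to the revision.

One partition may still outvote another, but every conflicting site contributes its full cost to the total, so the tree can be interpreted in the usual way.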